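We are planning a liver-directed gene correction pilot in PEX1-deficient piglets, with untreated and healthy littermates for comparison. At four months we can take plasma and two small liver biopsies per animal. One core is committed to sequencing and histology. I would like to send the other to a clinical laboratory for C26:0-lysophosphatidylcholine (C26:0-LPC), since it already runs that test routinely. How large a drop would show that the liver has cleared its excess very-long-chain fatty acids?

That test cannot settle your question, because the liver could clear most of its excess with no drop in C26:0-LPC. This lipid holds a small fraction of the C26:0 chains. Its level depends on phospholipid turnover and possibly on imports from uncorrected tissues, so even a biopsy can read as untreated.

1. Give total C26:0 after hydrolysis first claim on the second core, followed by C27 bile acid intermediates. Expect both to approach healthy levels.
2. Measure phytanic and pristanic acids in plasma. They come from feed, and a corrected liver should clear them.
3. Run C26:0-LPC on plasma and leftover homogenate, provisionally predicting no change.
4. For markers that distinguish your controls, calculate (untreated − treated) / (untreated − healthy), with confidence intervals.
5. Add staining for the peroxisomal protein ABCD3 to the first core. Suspect inadequate correction if editing, staining, histology and the responsive lipids are also poor.

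I am extrapolating from a single mouse model followed for about four months. Pigs may differ, and paired assays on each animal will tell you.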